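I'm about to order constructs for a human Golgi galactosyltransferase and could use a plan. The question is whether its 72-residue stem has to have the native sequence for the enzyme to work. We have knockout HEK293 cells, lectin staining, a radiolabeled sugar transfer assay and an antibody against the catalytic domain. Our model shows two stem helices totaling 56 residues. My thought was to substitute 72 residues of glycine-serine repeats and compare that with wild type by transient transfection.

Put several lengths in your first order. A 72-residue linker could fail simply by being too long, which would look just like a requirement for the sequence.

1. Work out the geometry. Helices advance about 1.5 Å per residue, against 3.5 Å for extended chains. A linker with similar reach has (1.5 × helical residues ÷ 3.5) + nonhelical residues, which for you is 24 + 16 = 40.

2. Order linkers of 4, 40 and 72 residues. The middle one matters most, as it falls at 50–60% of the native count and may work where both extremes fail. The formula is unvalidated and ignores coiling, so let the series test it.

3. Transfect the knockout cells with each construct and with wild type in parallel. Read cellular product by lectin staining, and divide lysate transfer activity by the blot signal. Include cleaved bands large enough to hold the whole catalytic domain, since leaving them out can exaggerate specific activity.

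4. Co-stain for the endoplasmic reticulum and Golgi. A weak construct retained in the former may have a folding or trafficking defect that a different length would avoid.

5. Answer your question from the best linker. Should any one restore both staining and normalized activity, the native sequence is not needed for activity in this system. Should none do so, bracket the best, for example with 32 and 48 if 40 leads. Also delete each helix separately and make a soluble stemless enzyme, which can be active even when its anchored counterpart is not.

6. Examine the stem's other jobs. Follow turnover with a cycloheximide chase, and test assembly by co-immunoprecipitating differently tagged copies. A fully active replacement can still be short-lived or associate poorly.

When you write this up, specify that you used transient overexpression, because rescue may be weaker at native abundance.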